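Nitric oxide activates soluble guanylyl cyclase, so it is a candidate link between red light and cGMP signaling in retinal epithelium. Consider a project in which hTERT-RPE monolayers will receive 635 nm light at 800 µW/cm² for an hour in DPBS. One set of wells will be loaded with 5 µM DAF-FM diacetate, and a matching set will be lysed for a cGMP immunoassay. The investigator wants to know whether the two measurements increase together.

The fuel available to these cells determines whether red light raises or lowers their DAF-FM signal. With 8 mM pyruvate, fluorescence ends the exposure about 15% above controls. With no substrate, it does not detectably move. With 8 mM succinate, it lies about a fifth below controls an hour later and about a tenth below at six hours. An investigator who simply used plain DPBS could therefore dismiss a link to cGMP after choosing a buffer in which the dye shows no response.

Fuel also sets the starting level. Relative to pyruvate, unlit cells yield about one third of the fluorescence without substrate and one sixth with succinate. Different entry points into the respiratory chain are one possible explanation, although cell health, dye loading and dye chemistry remain candidates.

Begin with DPBS containing 8 mM sodium pyruvate. Before collecting lysates, prepare one plate with this buffer, substrate-free DPBS and any fuel you would prefer. Glucose needs this test too, since its performance against pyruvate is uncertain. Assign illuminated and foil-covered replicates to every buffer. Add matching wells without cells, using free DAF-FM because there will be no esterases to activate the diacetate.

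Read the plate as the light goes off and again after an hour. Within each buffer, subtract the covered mean from the illuminated mean, divide by the covered mean and multiply by 100. Examine the raw numbers as well, since low baselines magnify percentages. Accept an effect when covered replicates agree closely and the difference clearly exceeds their spread.

If every buffer fails to give a rise, verify loading and light dose. A comparable shift without cells requires an independent nitric oxide assay, and this project needs one regardless, because its argument rests on nitric oxide itself.

Retain the preferred fuel if it supports a rise that depends on cells. Otherwise, once pyruvate passes, use it for both the dye wells and the cGMP wells.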